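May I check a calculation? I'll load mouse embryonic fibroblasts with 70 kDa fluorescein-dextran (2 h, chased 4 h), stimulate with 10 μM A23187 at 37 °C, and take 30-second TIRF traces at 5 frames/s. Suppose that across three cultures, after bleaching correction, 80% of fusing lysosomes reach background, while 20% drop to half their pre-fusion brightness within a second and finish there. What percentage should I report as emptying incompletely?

TIRF shows you roughly the bottom 100 nm of the cell, and once 70 kDa dextran escapes through a wide fusion pore, it diffuses away from the spot in well under a second. A lysosome that empties therefore falls to background, while one whose pore closes or narrows leaves a lasting spot.

Could 30 seconds be too short, so that you're mistaking slow release for arrested release? For that, the partial traces should still be sloping downwards when recording ends. Yours fall to half within about five frames and finish at that same level after bleaching correction. If escape continued at anything like its initial rate, they would be near background a few seconds later. So release has effectively stopped, and the window is ample for seeing that.

Report 20% of fusing lysosomes as emptying incompletely. I'd define these as events that plateau above background within the 30-second recording, calculate the percentage for each culture, and give the mean and spread across the three, along with the number of events.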